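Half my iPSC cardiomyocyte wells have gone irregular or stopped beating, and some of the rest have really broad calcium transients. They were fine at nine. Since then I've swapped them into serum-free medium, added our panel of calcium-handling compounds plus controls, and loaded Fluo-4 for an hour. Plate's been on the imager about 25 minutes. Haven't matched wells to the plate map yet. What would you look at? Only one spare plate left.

Match the wells to the plate map first, and hold the spare. My first suspect is the compounds, provided the vehicle wells look normal.

1. If trouble follows compound or dose, it's probably pharmacology. Try lower doses or washout.
2. If vehicle wells suffer too, especially at the edges, check temperature and pH. Cooling broadens transients, and bicarbonate medium turns alkaline without CO2. Look for recovery after 20 to 30 minutes in the incubator.
3. If they don't recover, suspect Fluo-4 buffering, light exposure or the medium switch. Return a few to their usual medium and watch in brightfield.

On the spare, test a few wells first, checking beating after each step. Use 1 to 2 µM Fluo-4 for 20 to 30 minutes, minimal light and 37 °C, and record baselines before dosing.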